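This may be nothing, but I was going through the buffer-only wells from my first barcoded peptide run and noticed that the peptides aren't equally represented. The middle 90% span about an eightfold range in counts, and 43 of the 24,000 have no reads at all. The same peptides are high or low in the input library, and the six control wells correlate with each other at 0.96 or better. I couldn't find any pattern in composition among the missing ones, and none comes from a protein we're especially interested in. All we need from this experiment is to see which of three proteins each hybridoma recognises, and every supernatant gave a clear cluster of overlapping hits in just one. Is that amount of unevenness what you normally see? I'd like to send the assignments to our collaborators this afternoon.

Yes, that's normal, and I'd send the assignments this afternoon. An eightfold range across the middle 90% is good for a pooled peptide library, and 43 missing out of 24,000 is under 0.2%.

Your checks cover what matters:

- The same peptides are high or low in the input, so the unevenness comes from making the library. It largely cancels when you compare each peptide with its own buffer-only counts.
- Correlations of 0.96 or better show that you have a reproducible background to call hits against.
- Each supernatant gives a cluster of overlapping hits in just one protein, which is strong evidence because several separate peptides support the same answer.

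There's no need to rerun anything or sequence deeper. In the message to your collaborators, list each hybridoma, its assigned protein and the residue range covered by the hits. The stretch shared by the overlapping peptides is worth including as the likely linear epitope, since it may help them choose between clones.

Mark the 43 as not measured so that nobody later reads them as negatives, and keep these control counts as a benchmark for your next run.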